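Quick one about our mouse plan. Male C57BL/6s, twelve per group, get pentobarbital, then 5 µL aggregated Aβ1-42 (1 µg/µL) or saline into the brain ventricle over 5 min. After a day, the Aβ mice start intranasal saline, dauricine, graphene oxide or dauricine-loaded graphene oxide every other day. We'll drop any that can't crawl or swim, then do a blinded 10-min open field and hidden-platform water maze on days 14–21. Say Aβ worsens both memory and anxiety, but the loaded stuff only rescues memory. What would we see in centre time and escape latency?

You'd see centre time stay low in the loaded group, much like Aβ plus saline, while escape latency falls over training towards the saline-injected controls. Untreated Aβ mice would both avoid the centre and stay slower to find the platform.

Poor mobility after injection could mimic either deficit, but it would have to persist and differ between groups. Everyone gets the same anaesthetic, volume and infusion rate, with two weeks to recover, and you're excluding mice that can't crawl or swim, so the procedure is an unlikely explanation. I'd read that pattern as improved spatial learning and memory with anxiety-like behaviour persisting.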